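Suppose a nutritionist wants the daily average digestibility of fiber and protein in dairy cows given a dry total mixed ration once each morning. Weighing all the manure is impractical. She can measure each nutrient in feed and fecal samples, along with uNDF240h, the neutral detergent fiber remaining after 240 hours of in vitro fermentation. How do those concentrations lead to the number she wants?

Indigestible marker eaten must leave, so fecal dry matter output / dry matter intake = diet marker / fecal marker. With concentrations on a dry matter basis, it follows that:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].

This balance describes whole days. Let R be the nutrient-to-marker ratio in the full day's feces, r the ratio in a grab sample, and d the dietary ratio. Subtracting the daily estimate from the grab estimate gives:

Error in percentage points = 100 × (R − r) / d.

In cows fed this way, r can cycle daily, for unsettled reasons, running high 0–4 hours after feeding. The error is then negative. Neither cow numbers nor day numbers appear in it, so repeating that hour preserves the bias.

She should therefore spread her samples across the cycle, collecting every 2 hours for 72 hours and making 24-hour composites for each cow. These track their samples' mean, although agreement with total collection isn't established. If limited to one daily visit, she should go about 8 hours after feeding, treating that hour as provisional in her herd.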